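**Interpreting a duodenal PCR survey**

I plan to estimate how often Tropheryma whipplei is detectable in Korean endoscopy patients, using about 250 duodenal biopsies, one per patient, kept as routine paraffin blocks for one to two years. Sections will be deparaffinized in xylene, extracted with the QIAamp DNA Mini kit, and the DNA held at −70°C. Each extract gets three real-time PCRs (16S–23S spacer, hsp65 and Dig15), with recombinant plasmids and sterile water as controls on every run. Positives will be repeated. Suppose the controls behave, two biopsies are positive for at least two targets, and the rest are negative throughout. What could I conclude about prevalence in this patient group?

Let's start with what makes the fluorescence rise: an intact stretch of target DNA reaching a working polymerase. If the organism were absent altogether, we would see negatives, perhaps with stray signals from related bacteria or plasmid carryover. A related organism is unlikely to match two separate targets. Carryover could, but clean water controls and repeatable positives weigh against it, and fresh sections would check for contamination of the extracts.

Now, what could hide a signal? Formalin fragments and crosslinks DNA, and extracts can carry inhibitors. Our plasmids never went through fixation or extraction, so a failed extract would look like a true negative. How many failures would matter? We have 2 in 250, or 0.8%. If a fifth of the extracts were useless, we would have 2 in 200, or 1%. To conceal a rate of 5%, more than four fifths would have to fail. That is unlikely for routinely fixed blocks only one to two years old, which generally support short real-time amplicons after column purification. A similarly sized human target and a spiked reaction would check this cheaply.

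The subtler limit is bacterial load. A few sections sample little mucosa, and fixation reduces the usable copies, so we could miss sparse or patchy carriage even in a good extract. That limits what we can say about all carriage, but our stated aim is how often the organism is detectable in these biopsies.

So, provided the two positives repeat, we can conclude that T. whipplei DNA is uncommonly detected in this group's archived duodenal biopsies, at about 0.8%, with an exact 95% confidence interval of roughly 0.1% to 2.9%. Widespread extract failure is an unlikely explanation. Total intestinal carriage could be higher, and the two positives do not by themselves establish Whipple's disease.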